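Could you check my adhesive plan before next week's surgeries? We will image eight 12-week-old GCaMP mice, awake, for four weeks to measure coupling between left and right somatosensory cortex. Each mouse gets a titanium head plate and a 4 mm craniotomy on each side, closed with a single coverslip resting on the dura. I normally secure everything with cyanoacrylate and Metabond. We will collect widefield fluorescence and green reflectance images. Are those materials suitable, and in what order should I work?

Your coverslips rest directly on the dura, so the light never passes through adhesive. Cyanoacrylate and Metabond are suitable here.

These materials cause trouble when they are spread over intact skull as the layer you image through. They set by themselves and can trap bubbles and drying marks, leaving blind patches that also invalidate correlations with the opposite hemisphere. That is when a UV-cured optical adhesive such as NOA61 helps, because defects can be removed before curing. Your glue only seals the rim and holds the plate, where its transparency is irrelevant.

Proceed as usual under your approved surgical protocol.

1. Provide anesthesia, analgesia, warmth and eye protection. Expose, clean and dry the skull.
2. Mark the two sites at matching coordinates so that the fields cover corresponding cortex.
3. Fix the head plate with Metabond, leaving both sites free, and let it set.
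4. Drill each craniotomy intermittently, cooling with sterile saline. Lift the bone without tearing the dura, and wait for bleeding to stop.
5. Seat each coverslip, hold it down gently and dry the surrounding bone.
6. Seal the edge with a little cyanoacrylate, making sure none runs beneath the glass.
7. Once the seal is firm, cover the rim and remaining exposed bone with Metabond. Keep the viewing surface clean.
8. Protect the windows, give postoperative care and allow recovery before habituating the mice to head fixation.
9. Register each session's images, mask the rims, correct for hemodynamic absorption and correlate matching left and right regions.

Window longevity differs among laboratories with any adhesive, so compare your green images on surgery day and every week afterward. Look for blood, dural thickening and bone regrowth. If an area becomes hidden, leave out both that area and its counterpart on the other side.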